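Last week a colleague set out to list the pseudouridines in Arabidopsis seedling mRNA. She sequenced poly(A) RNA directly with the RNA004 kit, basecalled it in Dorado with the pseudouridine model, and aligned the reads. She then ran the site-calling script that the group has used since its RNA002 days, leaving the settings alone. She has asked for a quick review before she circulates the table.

Remove the script's U-to-C mismatch requirement, and stop counting C calls as modified. On RNA004, even fully modified sites can show only a few percent mismatch, while C calls may be variants or mismapping. At nonvariant sites with at least 20 reference-matching, classified reads, take Dorado's modified fraction and subtract the same 9-mer's false-positive rate in identically processed, unmodified in vitro transcripts. Keep sites reaching 20%, reserving high confidence for those with independent support. Labs report mixed results, so check important sites using matched modified and unmodified oligonucleotides.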